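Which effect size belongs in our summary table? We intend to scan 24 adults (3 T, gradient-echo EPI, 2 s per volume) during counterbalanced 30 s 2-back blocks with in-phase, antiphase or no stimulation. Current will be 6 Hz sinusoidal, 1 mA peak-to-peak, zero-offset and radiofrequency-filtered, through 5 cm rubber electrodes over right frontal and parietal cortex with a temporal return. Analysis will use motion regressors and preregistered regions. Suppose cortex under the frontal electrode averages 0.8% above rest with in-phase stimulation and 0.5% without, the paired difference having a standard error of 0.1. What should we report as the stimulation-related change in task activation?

The paired contrast is 0.8% minus 0.5%, or 0.3 percentage points. The main question is whether current could produce that difference directly, since its magnetic field perturbs the MRI signal near electrodes and leads.

The peak current is only 0.5 mA, giving fields of very roughly 1 to 10 nT in nearby cortex. These shift the resonance by less than about 0.5 Hz, displacing the image by at most a hundredth or two of a voxel. They mainly change signal phase, whereas BOLD analysis uses magnitude. Any residual effect at tissue edges also reverses with current polarity. A 2 s volume contains exactly 12 cycles, so an individual slice could repeatedly sample the same polarity, but the sign will generally vary across slices and participants. A consistent regional shift of 0.3% is therefore unlikely. Radiofrequency noise is filtered, and static signal loss from the electrodes is shared by all conditions.

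Scalp sensation or phosphenes could alter attention, although both tend to be modest at this current. The antiphase blocks provide a reasonable comparison, and any claim of phase specificity should rest on that contrast.

The table should report an increase in task-related BOLD signal of 0.3 percentage points for in-phase versus no stimulation (SE 0.1, 95% confidence interval about 0.09 to 0.51, t(23) = 3.0, p about 0.006), alongside both condition means. This is clearer than a 60% relative increase, which depends heavily on the baseline estimate.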